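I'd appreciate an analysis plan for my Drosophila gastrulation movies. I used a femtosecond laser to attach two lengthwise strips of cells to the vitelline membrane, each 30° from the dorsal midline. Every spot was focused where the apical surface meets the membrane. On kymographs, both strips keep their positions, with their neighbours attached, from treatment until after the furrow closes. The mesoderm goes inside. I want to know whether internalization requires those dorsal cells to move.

Go ahead with the straightforward reading. Invagination can mislead when anchors are made 2–5 μm below the tissue surface, because those detach after initially resisting. You focused at the membrane interface, and your strips stayed fixed through furrow closure, so that concern does not apply.

Treat both strips as stationary for the whole movie. Align treated and untreated embryos by apical constriction, then compare furrow depth and timing. You can conclude that the mesoderm internalizes without those cells moving, as is generally expected for rows within about 45° of the dorsal midline.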